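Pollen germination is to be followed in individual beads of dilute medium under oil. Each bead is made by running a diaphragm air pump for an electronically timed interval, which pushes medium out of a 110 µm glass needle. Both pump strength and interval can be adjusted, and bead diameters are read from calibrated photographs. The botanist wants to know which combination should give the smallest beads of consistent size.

Taking volume as proportional to pressure times duration suggests lowering pressure, but ignores start-up. In a plausible, unverified model, pressure P(t) rises gradually, and flow begins only above 2γ/R, for interfacial tension γ and meniscus radius R. Volume then follows the accumulated excess pressure. Small pressure fluctuations shift the onset by δP/(dP/dt), so slow rises fire erratically and need longer pulses, giving larger beads.

Therefore use maximum pressure, start at 10 ms, and shorten by 1–2 ms while replicate volumes, πd³/6, remain consistent. Expect roughly half the low-pressure minimum.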